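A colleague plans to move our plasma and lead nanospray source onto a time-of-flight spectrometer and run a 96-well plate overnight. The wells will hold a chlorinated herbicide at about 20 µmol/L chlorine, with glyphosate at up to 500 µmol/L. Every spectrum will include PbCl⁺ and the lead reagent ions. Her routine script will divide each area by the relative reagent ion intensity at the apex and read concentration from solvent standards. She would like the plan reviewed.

The division step needs changing. It assumes that chlorine response falls in proportion to the reagent ions. For chloramphenicol in about 500 µmol/L glyphosate, the area retains around nine tenths while apex reagent ions retain only around seven tenths, so such a script returns about 30% more than was added. This is known on one instrument. She should allow for it with the new analyzer and herbicide without assuming the same size.

She should reserve wells for solvent and each glyphosate level, with and without herbicide supplying 20 µmol/L chlorine. The script should subtract unspiked from spiked areas, which removes chlorine already present, and divide each matrix difference by the solvent difference. The extra wells don't guarantee greater accuracy, but they show how chlorine responds on this instrument.

The reagent ion trace should stay as a flag for matrix reaching the ionization region. Approve the run with solvent calibration where the ratio is within tolerance of one, matched standards elsewhere, and reagent blanks subtracted throughout.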